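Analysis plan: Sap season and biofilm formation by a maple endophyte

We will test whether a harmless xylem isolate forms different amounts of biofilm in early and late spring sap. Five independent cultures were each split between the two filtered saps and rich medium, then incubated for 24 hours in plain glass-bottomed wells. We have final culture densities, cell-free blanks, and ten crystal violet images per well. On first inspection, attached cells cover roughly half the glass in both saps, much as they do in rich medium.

A hasty result from plain glass can wrongly label a xylem bacterium a poor biofilm former. That risk arises when cells barely attach in sap, probably because the cellulose-rich vessel wall is absent, and it calls for retesting on a wall-like coating. This isolate already covers about half the glass in sap. There is no weak signal to explain, and there is room to detect a change in either direction. We will therefore analyze the existing wells as usual.

1. We will apply one staining threshold to all images and calculate coverage as stained area divided by total area.
2. We will average the ten fields in each well and subtract the blank for that liquid.
3. We will calculate late minus early coverage for each culture, and report the mean of the five differences with its 95% confidence interval.
4. We will present final densities alongside coverage, since a seasonal difference could reflect growth.

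Our conclusions will apply to these sap collections under static conditions on glass.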